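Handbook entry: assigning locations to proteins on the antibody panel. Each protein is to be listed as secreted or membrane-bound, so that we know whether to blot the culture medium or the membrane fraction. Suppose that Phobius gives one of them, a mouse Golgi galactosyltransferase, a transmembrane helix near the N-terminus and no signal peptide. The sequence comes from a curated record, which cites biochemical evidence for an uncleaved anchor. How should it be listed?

1. Check where the sequence came from. In some proteins predicted from transcriptome assemblies, Phobius reports an early helix where the family would lead you to expect a signal peptide, probably because the start was placed too far upstream. Such sequences are worth trimming to the methionine nearest the helix and resubmitting. This enzyme has a curated sequence, so there is little reason to question its start.

2. Read the evidence for the topology, since an experiment outranks a prediction. Here the anchor is known from biochemistry to remain on the protein, and that settles the matter.

3. Confirm that the predicted helix overlaps the annotated anchor, which guards against a mix-up of records. A short cytoplasmic tail, one helix and a luminal catalytic domain are the normal arrangement for a Golgi glycosyltransferase.

4. Leave the sequence intact. A signal peptide call on a shortened version would not overturn the evidence about the real protein.

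5. Accept the Phobius call, list the enzyme as membrane-bound and blot the membrane fraction.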